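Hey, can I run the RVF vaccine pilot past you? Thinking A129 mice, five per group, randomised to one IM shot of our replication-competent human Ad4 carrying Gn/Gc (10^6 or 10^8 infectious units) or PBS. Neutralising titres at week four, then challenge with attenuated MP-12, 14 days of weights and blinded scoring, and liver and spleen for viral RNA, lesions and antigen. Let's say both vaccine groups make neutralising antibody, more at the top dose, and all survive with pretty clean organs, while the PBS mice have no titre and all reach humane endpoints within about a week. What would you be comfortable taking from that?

My first thought is whether a human Ad4 can do its job in a mouse. Human adenoviruses replicate poorly in mouse cells, but entry and transgene expression don't require a complete replication cycle. For the restriction to undermine this pilot, expression would have to be too low to immunise, and dose-dependent RVF neutralising antibody argues directly against that. I'd just assume the vector is behaving largely as a single-round vaccine here.

Next I wonder whether an attenuated challenge is a real test. A129 mice lack the type I interferon receptor, so MP-12 can cause lethal disease in them, while they can still mount antibody and T-cell responses. All the PBS animals reaching endpoints within about a week shows that the challenge was adequate.

Could the vector alone be protecting them, given that there's no empty-vector group? Nonspecific stimulation would have to last four weeks and fully protect highly susceptible mice, even at the lower dose and without type I interferon signalling. That seems very unlikely, and it wouldn't explain the neutralising titres before challenge. I'd add that group to a larger study, but its absence doesn't change my reading.

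I'd be comfortable saying that one intramuscular shot, at either dose, induces neutralising antibody and protects A129 mice from lethal MP-12 challenge at four weeks, with little virus or damage remaining in liver and spleen. Five of five surviving against none of five is convincing for a pilot. The top dose gives more antibody, but survival is already at its ceiling, so I couldn't rank the doses for protection or name a protective titre. Clean organs at day 14 also fit either prevented or cleared infection. It's a sound proof of concept that justifies moving on to test durability and protection against virulent virus in an immunocompetent model.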